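A hasty reader of late samples would conclude that the kinase inhibitor flavopiridol simply raises certain zebrafish genes. In fact, expression can fall first and rise later, while the kinase's activity recovers despite fresh drug, possibly through feedback.

Late counts also conceal what fluconazole plus cyclosporin A first does to Candida yeast. Cultures decline for a day, then regrow by the third, for reasons unknown. Both responses depend on how long the subject has been exposed.

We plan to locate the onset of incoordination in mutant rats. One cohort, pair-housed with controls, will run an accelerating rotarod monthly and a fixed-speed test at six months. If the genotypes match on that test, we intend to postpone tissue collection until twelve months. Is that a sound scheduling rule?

The rule relies on a much-repeated challenge, whose effect may have faded. Monthly runs correspond to continued dosing, and the six-month test to the late sample. In mice, equal practice on another protocol may hide a deficit entirely, probably through learning. If rats do likewise, which needs checking, we would postpone wrongly and lose the early tissue.

1. Record every rat's trials and ages, counting accelerating runs as training.
2. Reserve naive littermates for the six-month test.
3. If none are available, add a rapidly reversing rod at that age.
4. Report a null in experienced rats together with their history.
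5. Postpone collection only if the naive rats or the unfamiliar task also show no deficit.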